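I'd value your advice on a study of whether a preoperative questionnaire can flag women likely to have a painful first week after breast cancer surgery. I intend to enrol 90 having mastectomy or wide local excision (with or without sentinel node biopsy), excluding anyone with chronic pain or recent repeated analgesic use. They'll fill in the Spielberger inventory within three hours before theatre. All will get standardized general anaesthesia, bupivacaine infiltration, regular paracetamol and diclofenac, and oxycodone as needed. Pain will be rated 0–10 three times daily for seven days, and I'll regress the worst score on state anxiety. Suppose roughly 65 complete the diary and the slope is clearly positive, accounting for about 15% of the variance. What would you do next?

Explaining 15% of the variance means a correlation of about 0.39, with a 95% interval of roughly 0.16 to 0.58 in 65 women. That's a credible association, but the remaining scatter is still about 92% of the original standard deviation, so anxiety alone will misclassify many individuals.

I wonder whether women facing mastectomy are both more anxious and more sore. That would matter for a causal claim, but a flag only has to predict. The practical question is whether it adds to what you already know from the operating list. I'd also compare baseline scores in the 25 non-completers, although dropout would have to depend on anxiety and pain together in a particular way to create this slope.

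So I'd treat anxiety as a useful but modest predictor. Next, I'd check what it adds to age, operation and node biopsy, define a painful week (say, a worst score of at least 4), and choose a provisional cutoff. Then I'd test that fixed rule's sensitivity, specificity and predictive values in a larger, new cohort.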